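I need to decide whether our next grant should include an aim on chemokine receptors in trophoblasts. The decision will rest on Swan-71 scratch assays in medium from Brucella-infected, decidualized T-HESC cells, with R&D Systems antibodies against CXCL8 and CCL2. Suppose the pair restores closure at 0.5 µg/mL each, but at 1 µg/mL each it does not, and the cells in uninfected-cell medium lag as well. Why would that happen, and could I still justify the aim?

That is how this system behaves. The lower dose rescues closure, while twice as much gives no rescue and slows the control. Most likely the cells need some CXCL8 and CCL2 to migrate but are held back by an excess, so heavy blocking takes away the amount they need. Nobody has excluded a side effect of the antibody preparations, such as a contaminant, so present the baseline requirement as a hypothesis in your proposal.

Build your preliminary figure on the pair at 0.5 µg/mL each. Incubate the antibodies with the medium for 1 hour, then leave them on the cells for the full 18 hours. Add each antibody alone at 0.5 and 1 µg/mL to see what it contributes. Put every dose into both infected-cell and uninfected-cell medium, alongside antibody-free wells and isotypes matched for total antibody.

Measure recovery against uninfected-cell medium without antibody, since drawing level with a slowed control is no recovery. If the low-dose pair restores closure and the isotype does nothing, keep the receptor aim, even if the higher dose fails.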